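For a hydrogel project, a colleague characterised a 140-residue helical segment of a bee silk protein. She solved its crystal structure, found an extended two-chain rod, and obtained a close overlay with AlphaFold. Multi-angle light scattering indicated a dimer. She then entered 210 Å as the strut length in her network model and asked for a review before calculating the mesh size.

The only solution measurement here is a mass, which would be identical for two hairpins bundled at half the length. Crystallisation and prediction can favour the same wrong packing. She should collect size-exclusion-coupled small-angle X-ray scattering on the dimer and take its length from the distance distribution. Plotting ln[qI(q)] against q², for intensity I and scattering vector q, gives slope −Rc²/2 where qRc is below 1.3. About 210 Å with a cross-sectional radius Rc of 8–9 Å supports her strut. About 105 Å with 10–14 Å suggests folded chains.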